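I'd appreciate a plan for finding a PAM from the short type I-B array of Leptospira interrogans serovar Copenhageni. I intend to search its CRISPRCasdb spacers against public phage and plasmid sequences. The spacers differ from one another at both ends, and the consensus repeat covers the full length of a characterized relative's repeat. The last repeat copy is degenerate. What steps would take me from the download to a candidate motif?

You can use the spacers as downloaded. Boundaries need repair when an annotation stops the repeat early and leaves its remaining bases on every spacer, as CRISPRCasdb does in a cluster of short arrays in serovar Lai. That produces a common block at one end of the spacers and an incomplete repeat. Your spacers vary at both ends and your repeat is whole, so there is nothing to give back. A short array with a degenerate last copy can be annotated correctly, and this one is.

First, export the spacers with their coordinates. Put them in one orientation and keep one copy of each.

Second, search both strands of your phage and plasmid collection with settings suited to short queries. Choose a mismatch limit beforehand, and retain close matches covering the whole spacer.

Third, discard matches inside CRISPR arrays, including your own array if it is present in the collection. Their flanks are repeats and would create a false motif.

Fourth, collapse duplicate and nearly identical target regions, so that a frequently sequenced phage does not dominate the answer.

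Fifth, orient each target to agree with its spacer. Extract ten bases immediately beyond each end, using the positions that correspond to the database boundaries. Leave out any flank cut off by a contig end.

Sixth, build a separate sequence logo for each side and look for conserved positions next to the protospacer. Record how many distinct spacers and independent targets support the pattern. A short array may supply few targets, in which case you should broaden the sequence collection.

Trimming would throw away real spacer bases and move your flank window into the protospacer. Keep the annotated boundaries and run the ordinary search.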